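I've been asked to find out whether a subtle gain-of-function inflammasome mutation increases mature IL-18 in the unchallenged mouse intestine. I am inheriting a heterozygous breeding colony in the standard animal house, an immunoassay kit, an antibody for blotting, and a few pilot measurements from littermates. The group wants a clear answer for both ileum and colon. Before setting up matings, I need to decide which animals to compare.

Most of the IL-18 in a normal mouse gut depends on its commensals. My mutants and controls will both carry that large background, so a real but small effect could look like nothing. Using littermates won't shrink it. In germ-free mice, though, the wild-type signal should almost vanish, while a self-activating sensor could go on generating the mature cytokine.

Unless the pilot tissues already separate, then, I need each genotype in each of two conditions, germ-free and standard. I'll ask about embryo rederivation now, since getting sterile, verified littermates takes months. Serum IL-18 might strengthen my request in the meantime.

I'll match ages and sexes, freeze whole flushed segments, and assay the lot together relative to total protein. For each segment, the number I want is the mutant excess without microbes minus the mutant excess with them. I also need more cleaved product on the blot, or I might just be counting precursor.

This approach hasn't been widely tested, so my first check is whether sterility really lowers my wild types. Even a clean positive won't identify the protease or the producing cells.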